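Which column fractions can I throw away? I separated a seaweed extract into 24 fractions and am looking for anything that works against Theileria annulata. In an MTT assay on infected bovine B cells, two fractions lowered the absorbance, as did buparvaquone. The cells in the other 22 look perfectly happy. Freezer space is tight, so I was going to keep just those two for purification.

MTT color mostly reflects the bovine cells, and they can grow happily for days after losing roughly as much Theileria as buparvaquone would remove. Nobody knows how often this happens, so keep all 24 until you have looked.

Stain treated cultures with DAPI plus a parasite marker, including vehicle and buparvaquone controls. Count parasite nuclei per cell in 50 or more cells per condition, in three experiments. Pursue fractions falling over three control standard deviations below vehicle, even with normal MTT. Also try your two favorites on uninfected cells, since they might simply be toxic.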